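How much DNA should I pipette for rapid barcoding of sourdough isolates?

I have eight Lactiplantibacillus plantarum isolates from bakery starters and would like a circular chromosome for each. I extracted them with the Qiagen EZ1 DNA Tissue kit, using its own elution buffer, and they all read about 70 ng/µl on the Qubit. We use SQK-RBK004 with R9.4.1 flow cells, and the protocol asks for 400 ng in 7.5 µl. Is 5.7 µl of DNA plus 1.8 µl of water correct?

Use just 2 µl of each extract, with 5.5 µl of nuclease-free water. Your arithmetic is right, but the elution buffer goes into the transposase reaction too, and more than 2 µl of EZ1 eluate reportedly inhibits library preparation. Your 5.7 µl is nearly three times that, so it could give a poorer library despite containing more DNA.

You will be adding 2 × 70 = 140 ng. Roughly 125 ng can close a bacterial chromosome, so proceed without cleanup. A low A260/230 alone doesn't change that, because the buffer itself lowers the ratio. If a future extract supplies far less, bind it to 1× AMPure beads, mixing by flicking, and elute in about 20 µl of water. Requantify, then use up to 7.5 µl to approach 400 ng.

Aim for at least 50× per barcode, though repeats may still prevent closure. The limit has little evidence behind it, and sodium azide is only the suspected cause. You can check it by barcoding several volumes of one extract separately, alongside a bead-cleaned portion.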